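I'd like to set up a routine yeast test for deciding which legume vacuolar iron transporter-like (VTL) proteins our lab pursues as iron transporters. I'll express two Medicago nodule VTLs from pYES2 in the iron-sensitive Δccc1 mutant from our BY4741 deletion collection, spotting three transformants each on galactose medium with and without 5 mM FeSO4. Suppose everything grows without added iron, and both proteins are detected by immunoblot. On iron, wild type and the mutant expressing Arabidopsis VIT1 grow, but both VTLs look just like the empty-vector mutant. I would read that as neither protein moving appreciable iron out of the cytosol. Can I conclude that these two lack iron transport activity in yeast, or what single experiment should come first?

If these VTLs can't move iron, you'd get exactly those plates. But could a working transporter give them too? Growth without added iron argues against toxic expression, the blots show that protein is made, and three transformants make a bad clone unlikely. VIT1 shows that induction works and that rescue is possible.

What VIT1 doesn't tell us is how much transport it takes. Growth at a single concentration of 5 mM is a threshold test, and a protein could remove a useful amount of iron while still leaving the cells unable to grow. That seems a real possibility for nodule VTLs, which may normally work in membranes around the symbionts and reach the yeast vacuole inefficiently. An immunoblot wouldn't reveal that.

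Would localisation be the best next step, then? It might explain a failure, but a vacuolar signal wouldn't establish activity, and a mostly ER signal wouldn't exclude a small working pool. I'd rather give weak activity a chance to show itself.

Lowering the iron does that, although the strain also sets the threshold. BY4741 carries a defective HAP1 allele that alters haem-dependent and respiratory regulation, which could matter for iron tolerance on galactose. Its window for partial rescue might be narrow, and a strong VIT1 response wouldn't warn you.

So for now you could say only that neither protein complements this strain at 5 mM. Before dropping them or making the test routine, run one spotting experiment across an iron series, say 0, 1, 2, 3, 4 and 5 mM, in both your mutant and a Δccc1 strain of another background, such as W303. Keep the same controls, and look for growth beyond the empty vector where that strain just begins to fail.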